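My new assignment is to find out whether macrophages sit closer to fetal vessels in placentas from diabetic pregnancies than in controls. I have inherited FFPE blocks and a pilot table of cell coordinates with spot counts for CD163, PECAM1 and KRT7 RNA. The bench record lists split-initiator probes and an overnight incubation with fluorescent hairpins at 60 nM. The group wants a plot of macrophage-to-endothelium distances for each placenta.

These counts come from HCR, in which probes bound to an RNA trigger hairpins to assemble into a fluorescent polymer. Given a whole night at 60 nM, hairpins can also yield signal without a target, probably through sticking or spontaneous assembly. Every false endothelial call could shorten a nearest-neighbor distance, and false macrophages would blur a real difference. I need trustworthy identities before I measure anything.

A briefer reaction would fade real spots against autofluorescent placenta, and a stricter cutoff would drop weakly expressing cells. I'll try restaining overnight at 6 nM instead. That has worked in placenta, but its superiority is one lab's unquantified observation. My first run will therefore cover 6, 20 and 60 nM on adjacent cuts, with a no-probe twin for each and a hairpin-free cut for autofluorescence. I'll keep the lowest dose that doesn't lose known positives, such as vessel linings. The 60 nM twin will also indicate how far to trust the old table.

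For ten slides, 6 nM × 1,000 µL ÷ 3,000 nM gives 2 µL per hairpin, so my six hairpins go into 988 µL of amplification buffer. First I'll heat them separately (95 °C, 90 seconds) and rest them for 30 minutes while the probed tissue sits in buffer. Each slide then gets 100 µL and a coverslip for 12 to 16 hours. Both the rest and the incubation happen at room temperature in darkness. I'll wash with 5× SSC plus 0.1% Tween 20 for 5, 15, 15 and 5 minutes, add DAPI, quench autofluorescence and mount.

A channel with no dye will let me remove glowing cells, including red cells. I'll count within expanded nuclei, cut each marker at its distribution's upper tail, and inspect the calls for sensible shapes and rare CD163/KRT7 overlap. Then I can compute each macrophage's distance to the nearest endothelial cell and summarize by placenta.

I won't claim molecules per cell. That would mean also testing a 45 to 90 minute reaction at 60 nM, and using integrated intensity for unresolved clusters.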